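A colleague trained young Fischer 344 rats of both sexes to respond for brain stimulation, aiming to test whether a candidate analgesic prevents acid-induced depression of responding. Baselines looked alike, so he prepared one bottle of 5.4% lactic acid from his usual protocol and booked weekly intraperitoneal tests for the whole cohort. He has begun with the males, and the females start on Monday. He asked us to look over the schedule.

Change the females' injection before Monday. In this strain, they need only about a third of the male concentration for comparable depression. One injection of 5.4% can almost eliminate their responding, which may still be below baseline two weeks later. That risks lasting harm and would spoil every subsequent test. Diluting the bottle for everyone creates another problem, because males would face a milder challenge and a weak drug could seem to work only in them.

Revise the protocol as follows.

1. Fit sigmoid frequency-rate curves for maximal rate (Rmax) and the frequency supporting half that rate (EF50). Both should remain within 15% of their means over five sessions.
2. Try ascending concentrations at 1 ml/kg in a few rats of each sex. Anticipate substantial depression around 1.8% in females and 5.4% in males, and keep females off 5.4%.
3. For each session, compute Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression. Read both, since a female's maximum can drop without her curve shifting sideways.
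4. Select a concentration for each sex that gives a similar, partial drop in Rmax.
5. Retest a rat only when it is back at its original baseline, whatever the calendar says. A before-and-after score conceals depression carried over from last week.
6. Counterbalance treatment order and include ketoprofen, 3 mg/kg subcutaneously, 30 minutes before acid. It should mainly restore Rmax, showing that the deficit is reversible.
7. Analyze each sex separately and report its concentration beside the drug effect. Sex and concentration are now confounded, and matched behavior does not prove equal pain.

These starting values come from one laboratory, and findings elsewhere are mixed. The prolonged depression rests on very few animals, with its cause and full duration unknown. Use the pilot and recovery records to check what applies in this colony.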